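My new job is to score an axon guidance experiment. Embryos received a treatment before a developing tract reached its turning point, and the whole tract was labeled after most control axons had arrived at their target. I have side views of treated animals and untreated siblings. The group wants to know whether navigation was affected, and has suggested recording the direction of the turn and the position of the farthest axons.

Both suggestions depend on whichever axons made it through. If many halted at the turn and the rest continued correctly, I would call a defective tract normal. The clue would be thinning after the turn, so my main score will be the greatest width beyond the turn divided by the width at it. I will measure across the fibers, blind to treatment, in all well-labeled animals, including those with innervated targets. If the ratio falls below sibling values, I will check that axons actually end at the turn, since mere spreading there would also lower it.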